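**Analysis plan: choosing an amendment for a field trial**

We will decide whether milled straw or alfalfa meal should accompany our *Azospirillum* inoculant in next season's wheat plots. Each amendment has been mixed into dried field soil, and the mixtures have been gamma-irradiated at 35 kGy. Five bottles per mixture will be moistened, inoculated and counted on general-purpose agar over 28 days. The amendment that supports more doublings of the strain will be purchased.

Rank the amendments only on counts confirmed as *Azospirillum*, backed by incubated, uninoculated bottles of each mixture. Dry material can carry living cells through irradiation, and these can multiply once water is added. A ranking by total colonies could therefore select whichever amendment contains or feeds the most survivors.

**Before inoculation.** Moisten samples of both mixtures, incubate them and plate at intervals, reading the plates for a week or longer. If either shows growth, autoclave all bottles of both mixtures within a few days of inoculation and test again. Begin with one 20-minute cycle at 123°C for about 50 g of moist, irradiated soil in a 500 mL bottle. Uniform treatment is needed because heating changes the chemistry being compared.

**During incubation.** Give three uninoculated bottles per mixture the same water, temperature and handling as the rest. Plate them on every sampling date, including the last, and record the detection limit. Inoculate the test bottles with washed cells, measure recovery that day and follow them to the plateau, extending beyond day 28 if necessary.

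**Calculation.** Count each colony type and test representatives by strain-specific PCR. For each bottle, compute net doublings as log2(fN/N0). Here f is the confirmed share of colonies, N is the total count and N0 is the inoculant recovered on day zero, with counts per gram of dry soil. If only an eighth of the colonies were ours, omitting f would add three false doublings.

**Decision.** Compare mean doublings, with a confidence interval for the difference. Total counts suffice where controls remain blank and identity is confirmed. If controls grow, postpone the purchase and repeat with retested material, since competitors can lower the plateau by roughly an order of magnitude and f cannot restore that lost growth. Little is known about how often irradiation fails, so these controls must settle the matter for our mixtures.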